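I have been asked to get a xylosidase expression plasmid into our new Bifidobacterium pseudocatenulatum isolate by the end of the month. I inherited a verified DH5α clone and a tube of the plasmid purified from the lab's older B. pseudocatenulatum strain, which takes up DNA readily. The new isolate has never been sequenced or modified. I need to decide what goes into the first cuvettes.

That tube tempts me, but I cannot count on partial protection. The older strain may methylate entirely different sites, leaving mine exposed and perhaps inviting enzymes that cut methylated DNA. It could do worse than unmethylated plasmid. I have neither a donor derived from this isolate nor evidence of matching patterns, and DH5α methylates too. So I will retransform into dam⁻ dcm⁻ E. coli, purify, and start with 1 µg per cuvette. The penalty is not certain, but the inherited DNA earns a place only by winning an equal-mass, triplicate comparison in my isolate.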